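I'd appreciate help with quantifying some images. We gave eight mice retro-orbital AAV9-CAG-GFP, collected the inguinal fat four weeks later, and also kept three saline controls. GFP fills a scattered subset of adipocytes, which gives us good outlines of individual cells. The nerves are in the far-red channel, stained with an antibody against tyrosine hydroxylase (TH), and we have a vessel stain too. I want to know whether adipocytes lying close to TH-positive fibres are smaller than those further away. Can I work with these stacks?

Yes, you can. Promoter choice becomes a trap in this tissue when the virus has to label the axons. Systemic AAV9-hSyn1 can miss the TH and CGRP classes, while CAG tends to bury them in adipocyte signal, so EF1α is the better starting point for that job. Experience differs among groups, and anyone attempting it should check reporter overlap with both markers. Your axons, however, are detected by antibody, and their visibility doesn't depend on viral expression. Bright adipocytes are exactly what you need from CAG, so carry on with a standard distance analysis.

1. Set the GFP threshold from the saline controls, imaged with the same settings.
2. Confirm that TH staining is even through the depth you will analyse, and exclude planes that the antibody penetrated poorly.
3. Segment the green adipocytes in three dimensions and record their volumes. Check some outlines by eye, and discard merged cells or those cut by the edge of the stack.
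4. Segment the TH channel independently, without viewing the cell measurements.
5. Calculate the shortest distance from each cell's surface to a fibre. Distances from the centre would automatically make large cells seem further away. Leave out cells that are nearer to the image boundary than to any visible fibre.
6. Model log cell volume against distance, allowing for fields nested within mice and for slopes that differ between mice. Include depot region and distance to the nearest vessel as covariates.
7. Compare the slope with that obtained after randomly repositioning the fibre mask, since large cells touch fibres more often by chance. Plot each animal separately.

Report the outcome as an association among GFP-positive adipocytes. Describe the fibres as TH-positive, because some sensory axons carry that marker as well as sympathetic ones.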